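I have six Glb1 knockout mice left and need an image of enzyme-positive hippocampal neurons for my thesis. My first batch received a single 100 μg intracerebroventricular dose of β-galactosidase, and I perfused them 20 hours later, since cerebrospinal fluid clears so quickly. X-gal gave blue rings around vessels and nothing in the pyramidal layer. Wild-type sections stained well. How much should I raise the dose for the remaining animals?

Stay at 100 μg and wait longer. Blue vessels with blank neurons are expected at 20 hours, so your slides do not show that delivery failed. Neuronal accumulation lags well behind fluid clearance, and the hippocampus takes roughly two days to turn positive. Perfuse four mice at 48 hours and two at 72 to 96 hours, then assess the pyramidal layer apart from the vessels. The onset is only loosely established, and the later pair will check for slower arrival. Reconsider the dose only after seeing those sections.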